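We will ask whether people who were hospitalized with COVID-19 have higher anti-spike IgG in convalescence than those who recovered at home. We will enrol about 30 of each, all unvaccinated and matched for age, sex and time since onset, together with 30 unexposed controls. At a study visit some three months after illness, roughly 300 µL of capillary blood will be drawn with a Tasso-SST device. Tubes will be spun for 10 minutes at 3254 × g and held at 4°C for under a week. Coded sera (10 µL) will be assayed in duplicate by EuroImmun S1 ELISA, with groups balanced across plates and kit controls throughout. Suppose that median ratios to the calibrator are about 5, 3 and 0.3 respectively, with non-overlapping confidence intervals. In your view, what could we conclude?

Your ELISA was developed for venous serum and plasma, so it is worth asking what it needs from that material. It relies on IgG being at its circulating concentration, remaining intact, and sitting in a matrix that does not disturb binding. Tasso-SST gives you liquid serum too, with no drying or elution step. IgG keeps well for a week at 4°C, and the roughly hundredfold assay dilution makes mild haemolysis unimportant. Your draw should also yield ample serum.

Tissue fluid could dilute capillary blood, but probably only by a few percent, and it contains some IgG itself. To turn a ratio of 5 into 3, you would need roughly 40% dilution or more, confined to the home-recovery group. With the same device and handling for everyone, that is implausible.

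The ratio is also semiquantitative and flattens at high antibody concentrations. That would tend to shrink your difference, so it limits what you can say about its size without threatening its direction.

You could conclude that, about three months after illness, unvaccinated people who were hospitalized have higher anti-S1 IgG than matched people who recovered at home. Both medians are well above the kit's positive threshold of 1.1, while the controls' median is clearly negative. Report this as an association with severe illness, using the ratios as measured. It does not establish a precise 1.7-fold difference in concentration or better protection, but the capillary sampling gives you no good reason to doubt the finding.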